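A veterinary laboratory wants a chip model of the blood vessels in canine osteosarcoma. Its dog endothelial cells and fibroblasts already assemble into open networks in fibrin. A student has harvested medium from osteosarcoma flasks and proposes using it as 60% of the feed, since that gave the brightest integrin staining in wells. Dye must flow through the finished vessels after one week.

**Why is 60% risky?** Fractions of half or more boost tumour-associated markers while warping networks until they perfuse unreliably. Wells cannot reveal this.

**What should the student feed instead?** Start with one-third from 48 hours, having removed added VEGF and FGF at 24 hours, the schedule on which that fraction works.

**How should the final recipe be chosen?** The limit is unconfirmed for dog cells, so compare zero, one-quarter and one-third, each with and without continued VEGF and FGF, which can also support open networks. Keep a recipe whose vessels become tortuous yet dependably pass dextran on day seven.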